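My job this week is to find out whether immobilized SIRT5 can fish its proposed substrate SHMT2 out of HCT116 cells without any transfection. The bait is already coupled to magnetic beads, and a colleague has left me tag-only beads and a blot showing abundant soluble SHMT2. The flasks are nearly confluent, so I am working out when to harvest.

Harvesting today would be premature. That blot says nothing about whether SHMT2 still carries acyl groups. If the cells have removed them, I would be offering SIRT5 its product, which may barely bind, and no lysis inhibitor will fix that.

I will split the cultures, then expose one set to 10 mM nicotinamide for 24 hours and the other to vehicle. Both lysates go onto both kinds of beads, with recovery normalized to their respective inputs. I have no evidence for this particular pair, so I will check viability and whether immunoprecipitated SHMT2 becomes more acylated.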